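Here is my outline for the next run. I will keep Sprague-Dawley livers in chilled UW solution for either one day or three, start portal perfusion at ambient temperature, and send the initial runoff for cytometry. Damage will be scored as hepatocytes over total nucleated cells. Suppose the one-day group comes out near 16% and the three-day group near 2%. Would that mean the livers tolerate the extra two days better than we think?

No. A drop of about that size is what the initial runoff gives when injury goes from moderate to severe, so it would be no evidence of tolerance. The worst-hit hepatocytes may have burst already or may come away only later, and dilution or slow washout could contribute. You can fix the ranking without settling the cause.

The main revision is to change the fluid you score. Lead off the first 100 ml, then recirculate 400 ml of oxygenated, supplemented Williams Medium E portally for 3 hours at 21 °C. Take 30 minutes to reach 5 mmHg, and allow no more than 25 ml/min. Score whole, nucleated ASGR1-positive cells that carry no leukocyte or endothelial markers.

In that pool, expect the one-day group to average about a sixth, with large differences between animals, and the three-day group about half. Give absolute numbers too, as reduced shedding of other cells accounts for some of the gap. Please rewrite the outline with the recirculated perfusate as the basis for comparing groups.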